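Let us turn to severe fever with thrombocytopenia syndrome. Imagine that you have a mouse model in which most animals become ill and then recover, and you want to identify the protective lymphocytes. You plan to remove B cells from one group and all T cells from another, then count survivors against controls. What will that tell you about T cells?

A survival count reflects whatever immune system you leave behind, and removing more need not do more harm. In usually survivable Crimean-Congo hemorrhagic fever, mice lacking type I interferon signaling survive the loss of both CD4 and CD8 cells better than the loss of either. Different labs and models give different patterns, so find out which your virus follows. Track weight recovery and late viral clearance, since a living mouse may still be recovering poorly. And from the first experiment, run four matched groups: isotype, anti-CD4, anti-CD8 and both.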